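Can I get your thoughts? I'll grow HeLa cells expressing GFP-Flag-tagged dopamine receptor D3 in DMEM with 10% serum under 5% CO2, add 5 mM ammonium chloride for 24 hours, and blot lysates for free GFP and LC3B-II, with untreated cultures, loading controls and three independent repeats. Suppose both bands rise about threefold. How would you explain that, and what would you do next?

Free GFP suggests the tagged receptor is reaching lysosomes, where the receptor is digested more readily than the compact GFP. LC3B-II reflects autophagosomal membrane, and rises with either more formation or less clearance.

Could the medium's pH be responsible? Ammonium has a pKa near 9, so only a few percent dissociates, releasing roughly 0.1 mM acid against about 44 mM bicarbonate in standard DMEM. Even with cellular uptake, that buffer under CO2 will leave any shift far too small to explain threefold changes.

Inside the cell it's different. Ammonia crosses membranes and is protonated in lysosomes, raising their pH and slowing proteolysis. That preserves LC3B-II, and partial inhibition can also increase free GFP, because cleavage continues while the fragment survives longer. Ammonia can stimulate autophagy too, so increased delivery could contribute, but these two bands can't tell you how much.

I'd next compare cultures with and without ammonium chloride, adding saturating bafilomycin A1 to half of each for the last two to four hours. A larger bafilomycin-induced gain in LC3B-II with ammonium would support increased flux, while a smaller gain would favour impaired clearance. I'd blot full-length receptor and p62 alongside, and image GFP with LAMP1.

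My explanation is that ammonia is altering lysosomal turnover, most likely by partly slowing degradation, so receptor-derived GFP and LC3B-II accumulate. The flux experiment will tell you whether it also induces autophagy.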